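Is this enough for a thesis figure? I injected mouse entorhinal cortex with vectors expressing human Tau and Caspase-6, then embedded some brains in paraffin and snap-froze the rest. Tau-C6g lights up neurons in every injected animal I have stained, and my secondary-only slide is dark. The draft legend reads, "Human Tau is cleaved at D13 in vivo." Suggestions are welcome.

For now, write "Tau-C6g immunoreactivity, which does not establish cleavage." This antibody stains paraffin sections from mice with no human Tau, something your secondary-only slide cannot reveal. Evidence covers just one protocol, so try an uninjected brain yourself.

The better test is SDS-PAGE and Tau-C6g blotting of your frozen samples next to recombinant human Tau, before and after Caspase-6 digestion. You want a Tau-sized band in the digest and injected tissue, with none in uninjected tissue or starting protein. Finding nothing would not disprove cleavage, as the antibody sometimes fails on cut brain-derived Tau.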